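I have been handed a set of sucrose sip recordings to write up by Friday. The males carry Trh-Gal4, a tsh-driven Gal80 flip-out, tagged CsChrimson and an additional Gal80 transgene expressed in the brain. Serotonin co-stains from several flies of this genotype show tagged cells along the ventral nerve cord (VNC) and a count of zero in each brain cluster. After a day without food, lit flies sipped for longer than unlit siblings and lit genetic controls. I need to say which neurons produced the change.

Could brain cells be responsible? With the plain Trh/tsh flip-out they could, because a few lateral subesophageal and posterior lateral protocerebral neurons can stay labeled, and the former match sugar-responsive cells in position. I would then have to credit all three groups jointly. But these flies carry an extra repressor, and the stains verify that their brains lack the effector. The effect is present with brain expression absent, which is what a VNC claim requires. I will calculate the effect size as usual and write that activating serotonergic VNC neurons lengthened sips in starved males.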